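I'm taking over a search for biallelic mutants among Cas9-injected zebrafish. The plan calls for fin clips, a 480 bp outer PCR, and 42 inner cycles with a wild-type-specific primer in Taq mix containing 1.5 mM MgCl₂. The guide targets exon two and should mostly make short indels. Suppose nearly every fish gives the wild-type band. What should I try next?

Before blaming the guide, I notice that my negative result requires a slightly damaged target to be wholly inactive. Activity that's merely reduced can still drive a sensitive readout. Plant cells with an inducible growth-hormone gene can leak enough without inducer to form extra callus, so switching it on seems useless.

Likewise, an occasional extension on an indel allele would create a perfectly matched template for every later cycle. Fully edited fish would look unedited, and I'd abandon a good guide.

Taq can amplify small indels at 1.5 mM MgCl₂, though labs' experiences differ, and in fish it's only my suspicion. I'll check using cloned wild-type and one-base indel alleles. Hotter annealing sometimes suffices at 16–30 cycles, so I'll try a gradient. Alongside it, I'll test 0.75, 0.8, 0.85, 0.9, 1.0, 1.2 and 1.5 mM MgCl₂, holding dNTPs at 200 µM. Once wild type amplifies three times with mutants blank, I'll rescreen the same DNA and sequence fish giving only the outer product, plus a few that stay positive, since injected fish are usually mosaic and even a good guide can leave enough wild type for a true band.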